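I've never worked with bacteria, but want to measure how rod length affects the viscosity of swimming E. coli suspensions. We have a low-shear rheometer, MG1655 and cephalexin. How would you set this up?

I'd vary length by cephalexin exposure time and compare at equal cell volume fraction. Have a microbiologist show you sterile technique, and pick motile MG1655 from 0.3% soft agar, since stocks vary.

Dilute an overnight culture 1:100 into tryptone broth and shake at 30°C to OD600 0.2. Add 20 µg/mL fresh cephalexin for 0, 30, 60 or 90 minutes. Wash gently into 10 mM potassium phosphate (pH 7), 0.1 mM EDTA and 20 mM serine, which sustains swimming as oxygen runs out. Keep cephalexin present to prevent division.

Cephalexin can increase clumping through the adhesin Antigen 43, which could skew viscosity even if cells swim normally. Compare treated and untreated cells microscopically at your highest density and longest run time. If they clump, use a Δflu mutant, which lacks it, for every length, confirming that it stays dispersed and swims like its parent.

Start at volume fractions of 0.1 to 1%, calculated from counts and dimensions, and sweep roughly 0.02 to 10 per second, first checking that you can resolve buffer viscosity. Image length and swimming each run, and include matched nonmotile suspensions to separate shape from activity.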